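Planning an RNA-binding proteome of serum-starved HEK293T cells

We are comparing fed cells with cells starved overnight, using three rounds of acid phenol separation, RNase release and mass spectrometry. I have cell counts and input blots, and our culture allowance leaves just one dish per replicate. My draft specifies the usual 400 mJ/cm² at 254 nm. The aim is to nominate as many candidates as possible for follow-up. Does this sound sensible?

Best answer: Use 0.1% formaldehyde for the screen, and save UV for testing whether your favourites bind directly. Fix in PBS for 10 minutes at room temperature and quench for 5 minutes with 125 mM glycine. One dish will yield far more protein this way, likely because irradiation attaches so few bound molecules. Such light fixation preserves RNase dependence and keeps histone H3 and actin out, although indirect partners can come along. Proteome-wide purity is unproven, so start by blotting SRSF1 and those two non-binders in equal fractions of fixed, irradiated, uncrosslinked and no-RNase preparations.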